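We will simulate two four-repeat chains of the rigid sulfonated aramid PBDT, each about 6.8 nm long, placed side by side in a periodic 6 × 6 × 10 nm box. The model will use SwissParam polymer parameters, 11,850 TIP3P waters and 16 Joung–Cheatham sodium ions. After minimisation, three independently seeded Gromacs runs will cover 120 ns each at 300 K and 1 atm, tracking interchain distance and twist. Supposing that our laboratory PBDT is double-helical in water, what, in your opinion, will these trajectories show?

Interchain distance and twist respond to the modelled balance of aromatic contact, hydrogen bonding, torsional stiffness and sulfonate repulsion. The laboratory structure influences them only insofar as the model captures that balance. The composition is sound: 16 sodium ions neutralise 16 sulfonates, and the water count fits the box.

Could the model manufacture a helix? Generic SwissParam torsions and TIP3P water could favour association even if real PBDT were single-stranded, so a simulated helix would be supporting evidence only. Here, however, the real polymer is assumed to pair, and the errors would need to overturn interactions accumulated along four repeats. Its shape is largely fixed by para linkages, near-planar amides and twisted biphenyls, making errors in pitch likelier than a different architecture. Pressure coupling barely changes this water-filled box and supplies no appreciable winding force.

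Could something else resemble a helix? Two rods simply crossing would give a short minimum distance and a nonzero angle. True winding requires close contact along the chains, with the vector between them rotating progressively about their shared axis. Without pairing, separation would wander and twist would show no persistent pattern. Starting side by side removes most of the diffusional search, although a run could remain trapped out of register.

The likeliest result is that the chains associate and intertwine within 120 ns, settling at a subnanometre separation with sustained twist and frayed ends. Handedness may differ between seeds because PBDT has no fixed chirality. The trajectories should support a double helix while giving only an approximate pitch.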